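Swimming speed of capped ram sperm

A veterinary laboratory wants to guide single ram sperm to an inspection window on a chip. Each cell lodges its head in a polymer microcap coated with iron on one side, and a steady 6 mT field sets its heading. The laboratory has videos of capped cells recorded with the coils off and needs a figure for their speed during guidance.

Measure again with the field on, because steering can also change propulsion. Capped bull sperm swim about 1.6 times faster in a static 5–10 mT field at unchanged beat frequency. Restraining the head's side-to-side rotation probably alters the flagellar waveform, which drag calculations miss. The evidence is thin and comes from cattle, so 1.6 times the coils-off speed is only a first guess for rams. Follow individual swimmers while switching the field, confirm that speed changes reversibly and empty caps do not drift, and use your measured guided speed.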